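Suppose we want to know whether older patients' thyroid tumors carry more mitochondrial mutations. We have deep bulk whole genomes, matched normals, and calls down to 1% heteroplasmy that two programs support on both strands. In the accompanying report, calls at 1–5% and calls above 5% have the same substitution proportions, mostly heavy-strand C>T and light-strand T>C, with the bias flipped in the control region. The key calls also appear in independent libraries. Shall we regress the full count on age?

Yes, and I want you to see why. When does a 1% cutoff get us into trouble? In bulk tumor sequencing, the faint calls can include far more T>G than the stronger calls do, even after careful filtering at enormous depth. When you see that, or when the faint calls lose their strand bias, you treat the total as possibly too high and count only above 5%. You do the same if you have no way to look at the spectra.

Now think about what our report says. The substitution proportions are the same on either side of 5%, so there is no added T>G. The strand bias is there, and it turns around in the control region, just as it should. That agreement is what earns a lower cutoff, and the important calls already have independent support. Cutting at 5% here would throw away useful mutations.

So add up each tumor's calls down to 1%, state that cutoff beside the counts, and run the regression on age.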